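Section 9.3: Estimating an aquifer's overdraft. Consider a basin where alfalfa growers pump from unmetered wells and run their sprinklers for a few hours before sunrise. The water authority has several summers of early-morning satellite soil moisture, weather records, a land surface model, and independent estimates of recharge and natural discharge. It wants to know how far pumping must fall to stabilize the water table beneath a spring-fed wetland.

The overdraft inherits any error in estimated irrigation, so begin with how the model delivers water. Spreading it evenly through the day is convenient, but short applications can sustain a higher mean moisture, probably because less evaporates. Sampling the model at the overpass hour therefore does not repair a wrong schedule. A deficit of 0.01 cm³/cm³ can demand 20% or more additional water, and totals can end up about half too large while tracking weekly changes closely. A balanced aquifer could then appear overdrawn.

Confine simulated irrigation to the growers' hours. For each 16–24-day period, run about 100 amounts and assign weights proportional to exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Deduct precipitation from the weighted mean input and resample the states. Convert seasonal depth to pumped volume, allowing for area and delivery losses. Then calculate overdraft = pumping + natural discharge − recharge, counting return flow as recharge.

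Evidence for the schedule effect is mixed. Before recommending cuts, generate observations from known predawn irrigation, retrieve it under both schedules, and compare seasonal bias.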